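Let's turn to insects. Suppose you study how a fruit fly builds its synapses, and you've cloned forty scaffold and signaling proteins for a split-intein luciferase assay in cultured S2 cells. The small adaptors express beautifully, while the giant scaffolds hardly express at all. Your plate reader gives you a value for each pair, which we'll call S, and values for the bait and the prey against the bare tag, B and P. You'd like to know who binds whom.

You're probably itching to divide S by B times P. By doing that, you'd be claiming that ten times the product brings ten times the background. What if it brings only five times? Then every tenfold step halves your score. Your adaptors sink, your scaffolds float up, and the list may be hardly better than the raw counts.

So let the cells tell you the slope. In the same run, include several dozen pairings that have no reason to bind, from the dimmest constructs to the brightest. Bring in some nonsynaptic partners for this. Plot log S against the log of B times P, and fit a straight line through those negatives alone.

Now put your candidates on the plot. The vertical distance above the line is the score, and one base-ten log unit means tenfold over background. Follow up those that beat the negatives' 95th percentile.

Evidence across cell types is thin, so check that negatives withheld from the fit also follow your line. If its slope comes out near one, division will do about as well.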